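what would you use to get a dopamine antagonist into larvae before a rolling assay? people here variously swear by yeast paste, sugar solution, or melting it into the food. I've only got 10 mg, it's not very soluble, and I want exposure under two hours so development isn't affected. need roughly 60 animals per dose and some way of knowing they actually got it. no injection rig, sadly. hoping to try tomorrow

I'd use a thin paste of heat-killed yeast with blue dye. Larvae eat it readily, it takes little drug, and anything that precipitates still gets swallowed.

1. Dissolve the antagonist in DMSO, aiming for 50 mM. At a molecular weight of 400, your 10 mg makes 0.5 ml. Try a little today to check solubility, and freeze spare stock in the dark.
2. Prepare 1 ml each of 0, 0.1, 0.3 and 1 mM in water, all with 2% DMSO and 0.5% Brilliant Blue. These are starting doses, and together use under 1 mg.
3. Stir about 0.4 g of yeast into each and spread it on small agar plates.
4. Add about 80 rinsed third instars per dose, in staggered batches of 20, for 60 to 90 minutes at 25°C. Keep that time constant, and take them from within the food, since wanderers barely eat.
5. Rinse briefly, keep those with clearly blue guts, and test within 15 minutes, blind to dose. Count the rejects, because more at high doses suggests they dislike the drug.

The dye proves ingestion but not delivery to the brain, so a negative result won't rule out a role for dopamine. To compare intake, homogenize ten larvae per dose, spin, and read the supernatant at 630 nm against undyed larvae.

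A shallow drop of dyed 5% sucrose is better if the compound stays dissolved and you want a more uniform concentration, though it adds brief protein deprivation. Melting it into food suits overnight exposure, but uses more drug and heats it.

Tomorrow, run vehicle and the top dose first, and film 30 seconds of crawling before the stimulus. Dopamine antagonists can impair movement, which could pass for reduced nociception, so lower the dose if they're sluggish.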